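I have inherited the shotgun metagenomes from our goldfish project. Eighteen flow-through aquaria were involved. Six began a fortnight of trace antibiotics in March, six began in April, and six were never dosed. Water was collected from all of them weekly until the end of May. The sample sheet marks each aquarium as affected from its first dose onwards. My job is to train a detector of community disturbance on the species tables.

That column tells me the dosing history, but I need to know the state of the water. By late April, the March aquaria could look entirely ordinary. A water shift can fade within a week of washout while skin remains changed, plausibly because exchange removes drugs and suspended bacteria. Shotgun reads won't change that. The first dosing week is doubtful too, since a faint exposure may take two weeks to register. With all those positives, my detector might simply learn aquarium identities.

I'll hold out whole aquaria, equalise depth and compute Bray–Curtis distances in the rest. For each cohort and date, I'll run PERMANOVA against that day's never-dosed aquaria, shuffling whole aquaria. I'll also ask whether dosed-to-control distances exceed those among controls and those before dosing.

Only sets with clear excess divergence get called disturbed. Control-like washout sets get "no detectable disturbance", and unclear sets get dropped. Since the evidence on timing is slim, I'll check whether held-out scores climb and fall with each cohort's own schedule. None of this will establish that the goldfish recovered.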